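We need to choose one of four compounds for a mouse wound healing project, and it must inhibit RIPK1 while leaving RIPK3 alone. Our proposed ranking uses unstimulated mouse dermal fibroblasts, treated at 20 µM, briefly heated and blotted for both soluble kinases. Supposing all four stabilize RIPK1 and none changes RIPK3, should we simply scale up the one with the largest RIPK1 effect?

Your RIPK3 readout would come from unstimulated dermal fibroblasts, where even the established RIPK3 binder GSK′872, at 20 µM, leaves the blotted melting curve without a detectable shift. A dual inhibitor could pass your filter and confound the animal work.

Screen all four against purified mouse RIPK3 kinase domain first. Use 10 µg protein with SYPRO Orange dye in 25 µl, diluting each compound threefold from 30 µM. Include vehicle and 30 µM GSK′872, ramp from 25 to 80 °C at 1 °C per minute, and compare melting temperatures. Then measure kinase activity by ADP-Glo, using 10 nM enzyme and 10 µM ATP for four hours, with 1 µM GSK′872 marking complete inhibition.

The poster replied, "Can we count on that working for our compounds?"

The answerer wrote, "GSK′872 responds in both assays with mouse protein, so a negative means something. It cannot guarantee what happens inside a mouse. Keep the compounds that neither shift nor inhibit RIPK3 while the control does both, and choose your lead from those."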